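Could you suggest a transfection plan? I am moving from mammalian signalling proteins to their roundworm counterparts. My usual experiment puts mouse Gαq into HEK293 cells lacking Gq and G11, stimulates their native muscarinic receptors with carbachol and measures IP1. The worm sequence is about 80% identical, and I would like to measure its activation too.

Cotransfect the worm Gαq with both its chaperone RIC-8A and extra M3 receptor in your very first experiment. Despite the sequence similarity, a nematode Gαq can give nothing under conditions that suit mouse Gαq, and still give nothing with either helper alone. Troubleshooting one change at a time could therefore eliminate two things you need together.

Not every laboratory finds the same, so check by running both, each and neither, with corresponding Gαq-free controls. Keep a condition whose response rises with dose and exceeds its control across three independent transfections.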